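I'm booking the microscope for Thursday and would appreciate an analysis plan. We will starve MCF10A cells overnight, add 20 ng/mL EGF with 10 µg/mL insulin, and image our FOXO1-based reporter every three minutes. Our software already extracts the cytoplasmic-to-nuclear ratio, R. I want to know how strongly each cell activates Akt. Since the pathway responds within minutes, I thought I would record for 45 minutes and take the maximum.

Book enough time for an hour of baseline and six hours after stimulation. Akt does activate quickly, but with this treatment the reporter becomes specific only after about an hour. Your maximum would include Akt-independent export, even after subtracting baseline.

1. Include unstimulated wells, and pretreat stimulated wells with vehicle, MK2206 or ipatasertib, using the lowest fully effective doses.
2. Expect inhibited cells to rise and then subside while vehicle cells remain high. That bump alone is no reason to increase the dose.
3. At every frame, calculate f = ΔR_inhibitor/ΔR_vehicle from population median changes from baseline. Begin scoring once f remains near zero for both drugs. Ninety minutes is a sensible provisional start.
4. Score each cell as its median R from then until 360 minutes, minus its baseline median. Stop dividing cells' traces about 75 minutes before the mitotic drop.
5. Confirm that inhibited cells score near or below unstimulated ones. If vehicle traces crowd against a ceiling, reduce the stimulus or record longer.

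If those first 45 minutes matter biologically, measure Akt or PRAS40 phosphorylation in parallel wells.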